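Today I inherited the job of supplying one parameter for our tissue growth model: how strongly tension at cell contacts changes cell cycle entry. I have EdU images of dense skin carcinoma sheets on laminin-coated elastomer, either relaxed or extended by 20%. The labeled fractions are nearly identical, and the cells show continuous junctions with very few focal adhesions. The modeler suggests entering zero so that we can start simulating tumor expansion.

Zero would describe the net response, but the model needs the junctional part. Extending the substrate can switch on FAK even in sheets with so few focal adhesions, and its growth signal could offset a real junctional brake.

So I need new measurements with FAK blocked. I'll give relaxed and extended chambers PF-573228, initially 10 µM, from two hours before loading until fixation. Loading will last eight hours, with EdU in the last two. Alongside vehicle and drug alone, I'll run control and α-catenin knockdowns, both in the drug. Basal phospho-Tyr925 staining will tell me whether FAK responds and whether the block works.

For each group I'll take log(extended EdU fraction / relaxed EdU fraction) over at least four independent experiments. A negative value that appears with the drug and vanishes with α-catenin knockdown would support an inhibitory term. I can express it only against applied strain, since I'm not measuring junctional force.

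Reports from different labs conflict, so I'll leave the sign open until I've checked it here, including with another means of blocking FAK.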